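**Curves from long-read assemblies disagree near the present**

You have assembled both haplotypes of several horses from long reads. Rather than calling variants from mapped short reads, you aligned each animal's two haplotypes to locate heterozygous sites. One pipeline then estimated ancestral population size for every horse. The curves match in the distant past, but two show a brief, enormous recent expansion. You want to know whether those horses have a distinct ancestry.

**Likely cause:** PSMC's interval pattern may be responsible, however the variants were obtained. Dividing the first interval cures spurious peaks in some genomes and causes them in others.

**Fix:** Rerun all the horses, changing only `-p`: `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. Never skip the first, undivided version, since the other two can agree on an artifact. Assign each horse whichever version best suppresses its one-interval spikes.

**Interpretation:** A spike that vanishes in any run is probably artificial. If it survives all three, report that period as unresolved.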